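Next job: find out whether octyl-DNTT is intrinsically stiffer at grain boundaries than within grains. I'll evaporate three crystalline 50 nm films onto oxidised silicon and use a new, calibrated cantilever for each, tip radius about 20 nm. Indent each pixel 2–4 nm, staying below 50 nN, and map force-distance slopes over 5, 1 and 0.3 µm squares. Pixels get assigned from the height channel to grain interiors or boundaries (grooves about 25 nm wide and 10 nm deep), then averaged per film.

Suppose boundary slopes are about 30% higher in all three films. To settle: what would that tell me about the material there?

The signal starts as force at the tip contact, passes through cantilever deflection and ends as a slope assigned by height. That slope reflects contact area as well as modulus. Within a grain, the tip makes one contact with a fairly flat surface. Over a groove 25 nm wide, a 20 nm radius tip descends only about 4 nm before resting on both shoulders, leaving the boundary material at the 10 nm deep floor largely untouched.

The load therefore goes into two neighbouring grains. At equal force, two Hertzian contacts are roughly 1.6 times as stiff as one. Wall tilt and shoulder curvature reduce that gain, but geometry can readily supply 30%. Height-based assignment then selects precisely these pixels, and similar tips reproduce the bias in every film and scan size.

Some load also reaches the substrate, but with contact radii of roughly 6–9 nm on a 50 nm film, local thinning should add only a few percent.

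The result would show a stiffer contact, most likely caused by groove shape, and would not establish stiffer boundary material. Testing that requires an excess over a uniform-modulus simulation using the real tip and groove shapes, or comparison with similarly shaped grooves within single grains, preferably using a much sharper tip at lower load.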